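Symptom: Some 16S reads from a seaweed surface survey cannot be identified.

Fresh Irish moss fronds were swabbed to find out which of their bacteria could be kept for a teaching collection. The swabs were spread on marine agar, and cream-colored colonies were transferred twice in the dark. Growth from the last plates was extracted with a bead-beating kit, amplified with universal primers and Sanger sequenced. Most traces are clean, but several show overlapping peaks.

Likely cause: The affected cultures contain more than one bacterium.

What to rule out: When DNA is extracted directly from a seaweed swab, damaged host cells contribute chloroplast DNA, which universal primers also amplify. That situation calls for a detergent–enzyme wash, a slow clearing spin and bead-free extraction of the pelleted bacteria. Here the DNA came from colonies transferred twice on agar. Host chloroplasts do not multiply on plates and were left behind, so the swabs and the kit can stay.

Remedy: Restreak each affected culture for well-separated colonies, and repeat until the growth looks uniform. Watch for thin, spreading films that can travel with a picked colony. Extract from growth derived from a single colony, amplify alongside a no-template control, and confirm one band on a gel. Clean up the product and sequence it in both directions.

If it persists: A trace that starts clean and abruptly becomes mixed may reflect 16S copies of different lengths within one genome. Use the clean portions, or clone the product before sequencing.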